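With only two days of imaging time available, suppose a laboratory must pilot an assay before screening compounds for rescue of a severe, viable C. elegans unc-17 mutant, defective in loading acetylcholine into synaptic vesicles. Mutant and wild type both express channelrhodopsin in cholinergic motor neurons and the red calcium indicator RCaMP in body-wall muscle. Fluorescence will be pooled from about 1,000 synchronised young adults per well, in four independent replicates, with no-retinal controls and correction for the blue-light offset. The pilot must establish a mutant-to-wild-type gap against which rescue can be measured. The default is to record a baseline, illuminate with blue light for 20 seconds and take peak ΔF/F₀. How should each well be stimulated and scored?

Your no-retinal controls and offset correction cover the optical artefact and the worms' own response to blue light. Pooling 1,000 animals should average out movement, and ΔF/F₀ largely handles differences in size and indicator expression, although a lower resting calcium level in the mutant could inflate its ratio.

The harder issue is what the stimulus and indicator do to the phenotype. Channelrhodopsin drives many motor neurons together, far harder than normal locomotion does. A viable unc-17 mutant still loads some acetylcholine, and its first response draws on vesicles that have had time to fill. Chronically under-stimulated muscle may also become more responsive. Since muscle action potentials amplify the input and RCaMP compresses large signals, even much reduced release could produce a near-normal peak. Severe uncoordination therefore does not guarantee a gap in peak ΔF/F₀.

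However, strong stimulation also forces vesicles to be reused, which makes refilling increasingly important. I would expect the mutant signal to fade while wild type holds up better. A peak score discards that information, and 20 seconds may end before the traces separate, given the vesicle reserve and slow calcium decay. Longer illumination adds bleaching and channelrhodopsin desensitisation, but both strains share these, and the no-retinal wells will track bleaching. A longer recording also contains the default measurement, so it costs little of your two days.

I would record a baseline, then illuminate each well once, continuously, for about 90 seconds at the same intensity. Score the mean corrected ΔF over the final 20 seconds divided by the early peak ΔF, which also cancels F₀. Keep the peak amplitude alongside it so that a weak response cannot pass as a well-sustained one. The gap is still a prediction, so begin screening only if this ratio separates the strains across all four replicates.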